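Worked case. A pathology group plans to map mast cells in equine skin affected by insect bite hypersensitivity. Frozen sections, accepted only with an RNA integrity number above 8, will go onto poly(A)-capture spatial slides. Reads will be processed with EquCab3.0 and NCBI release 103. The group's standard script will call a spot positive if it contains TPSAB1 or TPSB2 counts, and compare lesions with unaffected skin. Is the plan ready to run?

Degraded RNA is the familiar hazard with skin, but the integrity threshold already guards against it.

Less secure is the transfer of a script that selects genes by name to a species with a less polished annotation. If the wanted gene has been entered under another's symbol, its molecules are captured and counted, yet the script never reads them. Changing the instrument or tissue does nothing to a fault held in the reference.

In horse lavage data processed with this annotation, mast cell tryptase appears to be counted as RET. The same should be suspected on spatial slides. Lesions and unaffected skin could both seem devoid of mast cells, while scattered RET signal might be attributed to cutaneous nerves.

The laboratory work can proceed, but the script needs checking first. Extract the protein for the entry called RET and align it with human tryptases. High homology, a conserved catalytic triad and a length near 275 residues would identify it as a probable tryptase, as the true kinase is four times as long. Once data are available, find spots rich in MS4A2, FCER1A and GATA2, and rank their markers by fold change. RET should be prominent there if the reassignment holds. If both checks agree, point the script at that entry and caption the maps "tryptase (annotated as RET)".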